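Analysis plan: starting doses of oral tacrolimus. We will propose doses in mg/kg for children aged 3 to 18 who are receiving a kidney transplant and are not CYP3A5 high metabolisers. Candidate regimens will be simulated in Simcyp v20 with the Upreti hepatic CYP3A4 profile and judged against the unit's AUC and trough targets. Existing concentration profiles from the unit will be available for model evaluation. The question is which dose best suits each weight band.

Before simulating doses, we will copy the hepatic CYP3A4 ontogeny parameters into the gut. Upreti's default keeps intestinal enzyme at the adult level and overpredicts AUC roughly twofold in this population, most in younger children, which would point us towards doses that are too small.

We will then run the flat and Upreti gut settings under the same liver curve, comparing each with the unit's AUCs, peaks and troughs across age.

We expect the adjustment to remove most AUC bias while leaving peaks around 40% high and troughs around a fifth low. Raising doses until simulated troughs reach target could therefore overshoot, so the two targets will be assessed separately.

Is the adjustment certain to work? We can depend on it to lower predicted exposure in young children, and it is the recommended starting point for these patients. How closely it fits our unit is less certain, because results differ between laboratories. Doses will be derived from the configuration our comparison supports and submitted with its measured trough bias.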